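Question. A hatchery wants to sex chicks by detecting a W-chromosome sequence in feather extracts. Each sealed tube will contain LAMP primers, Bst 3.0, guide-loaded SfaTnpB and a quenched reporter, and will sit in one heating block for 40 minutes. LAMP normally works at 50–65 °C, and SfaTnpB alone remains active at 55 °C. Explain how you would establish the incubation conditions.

Model answer. One enzyme makes a product and another reports it, under conditions that neither has to itself. If the reporting enzyme turns over repeatedly, a little product gives a large signal. The best compromise may therefore be one at which production looks poor.

Here Bst 3.0 supplies the amplicon, and each activated SfaTnpB cleaves many reporters. The quoted ranges suggest 55 °C, yet this pair amplifies without reporting at 54–65 °C. Heat inactivation and inhibition by surplus amplicon are both plausible explanations. Either way, females would be scored as males.

The search should run downward from the nuclease's limit and continue below LAMP's normal range. I would test the complete mix at 42–54 °C in 2 °C steps, with about 1,000 target copies and matched no-template controls, treating the lowest two settings as exploratory. I would rank them by reporter signal, because amplicon too scarce for a gel can still be detected.

Next I would give the nuclease a fixed amount of heat-inactivated amplicon, with and without primers and polymerase. If they inhibit, I would cut primers to about a third and the other LAMP reagents by 30%. Finally, I would repeat the cooler settings on a dilution series, choose the one that reliably detects the fewest copies with clean controls, probably near 48 °C, and verify it against qPCR on feathers of both sexes.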